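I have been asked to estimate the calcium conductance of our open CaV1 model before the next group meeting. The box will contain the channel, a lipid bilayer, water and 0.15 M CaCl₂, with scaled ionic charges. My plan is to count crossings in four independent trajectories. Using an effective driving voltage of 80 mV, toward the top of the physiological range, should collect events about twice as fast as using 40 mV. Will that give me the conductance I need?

Turning up the field does cause trouble when calcium and sodium compete for this pore. In the equimolar mixture, calcium obstructs sodium and wins by tens to one at 100 mV, whereas at 200 mV they cross about equally often. If I wanted that ratio, I would have to protect it with a modest voltage and very long trajectories.

My box, however, has calcium as its only cation, so there is no competition to distort. What I need is for current to be proportional to voltage, and the model's single-salt curve is linear across the physiological range. Since 80 mV lies within it, the extra events are a straightforward gain.

I will choose the input field so that its product with the box height and charge-scaling factor is 80 mV. After discarding equilibration, I will count N net calcium crossings in time t, calculate the current as I = 2eN/t, and divide by 0.080 V to obtain conductance. The spread among trajectories will supply the error bar. All four runs go into the queue at 80 mV.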